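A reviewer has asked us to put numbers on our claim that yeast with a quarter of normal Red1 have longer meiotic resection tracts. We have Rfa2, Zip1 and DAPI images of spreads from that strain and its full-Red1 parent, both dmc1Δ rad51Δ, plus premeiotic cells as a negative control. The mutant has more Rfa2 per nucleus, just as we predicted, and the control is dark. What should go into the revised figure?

Lead with a hotspot Southern blot. Extended resection eliminates restriction sites, so quantify the bands running above the parental fragment relative to the whole lane, subtracting the value at time zero. Assess break formation independently.

Your images agreeing with the prediction does not validate them. Low Red1 also makes large, DAPI-poor RPA clumps more frequent, pushing intensity the same way. Those clumps arise even in rad50S, where breaks form but stay unresected, and premeiotic cells could miss them entirely.

For the imaging panels, repeat the staining beside rad50S versions of both genotypes, harvesting before prophase exit. Let those controls set your clump criteria, using large area and weak DAPI. A brightness cutoff could discard real long tracks. Working blind on 100 or more Zip1-positive nuclei per strain, show the percentage with clumps in one panel. In another, show background-corrected foci and track intensity outside clumps for those same nuclei.

Describe the masking as unvalidated. If rad50S stays bright, or reasonable cutoffs erase the difference, let the blot stand alone.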